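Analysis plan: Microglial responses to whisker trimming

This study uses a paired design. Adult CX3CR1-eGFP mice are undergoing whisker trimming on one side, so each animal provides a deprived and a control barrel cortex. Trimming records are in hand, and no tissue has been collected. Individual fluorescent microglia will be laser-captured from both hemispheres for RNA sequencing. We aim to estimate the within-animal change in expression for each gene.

A rushed analysis could report no hemispheric difference when poor preparation had obscured one. Directly frozen brains usually offer faint targets, while fixed brains give less RNA, of lower quality. Pairing repairs neither problem. Our main safeguard is therefore sucrose preservation without fixative, which keeps bright eGFP cells visible after dehydration and permits RNA integrity numbers (RIN) above 8.

**Preservation.** Each mouse will be perfused with 20 ml of phosphate-buffered saline (PBS) and then 20 ml of 20% sucrose in PBS. Brains will spend a refrigerated night in 30% sucrose in PBS before freezing in isopentane at −40 °C. Storage at −80 °C will last between one day and six months.

**Slides.** Sections of 8 µm, cut at −25 °C onto glass, will wait no more than two days at −80 °C. They will pass immediately through 70%, 95%, 100% and 100% ethanol (one minute each), two xylenes (five minutes each), and vacuum drying (at least one hour).

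**Collection.** Within three hours of leaving the vacuum, cells will be captured under controlled humidity at 20×, using an infrared spot near 7.5 µm. Power and pulses will be reset for every slide. Each session will end with lysis and freezing. About 400 cells per hemisphere will undergo column extraction and ultra-low-input poly(A) library preparation, without crosslink reversal.

**Pilot.** Because support comes from a single laboratory, we will first confirm visibility on a completely dry slide and measure RIN in its residual tissue. Only failure would prompt fixation or rapid immunolabelling.

**Analysis.** Relative to whole tissue, housekeeping-normalized microglial markers should rise about tenfold, while neuronal, astrocyte and oligodendrocyte markers should fall. Immediate early gene expression should be low. After inspecting monocyte and macrophage markers, we will model counts with terms for animal and deprivation. Leading genes will require in situ hybridization, since captures include adjacent processes.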